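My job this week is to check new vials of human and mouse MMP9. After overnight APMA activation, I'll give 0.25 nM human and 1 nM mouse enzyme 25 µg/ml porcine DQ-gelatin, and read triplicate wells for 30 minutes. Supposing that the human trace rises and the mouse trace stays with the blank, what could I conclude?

I'd be judging two species' enzymes by a single reagent. That can mislead when one of them, though healthy, doesn't cut the reagent, because its silence gets read as damage. Active mouse MMP9 reportedly behaves this way on human DQ-collagen IV, for unknown reasons, while human MMP9 gives a good signal.

But that mistake needs a substrate that the working enzyme leaves alone. Mine is porcine gelatin, which both enzymes cleave, and my concentrations and read time are the normal starting conditions for each.

The ordinary reading therefore holds. The rising human trace would show that the substrate and reader work, and the flat mouse trace would point to that preparation's activation or quality. I'll run the plate as planned. If it comes out that way, I'll activate a fresh mouse aliquot, and replace the vial if that also fails.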